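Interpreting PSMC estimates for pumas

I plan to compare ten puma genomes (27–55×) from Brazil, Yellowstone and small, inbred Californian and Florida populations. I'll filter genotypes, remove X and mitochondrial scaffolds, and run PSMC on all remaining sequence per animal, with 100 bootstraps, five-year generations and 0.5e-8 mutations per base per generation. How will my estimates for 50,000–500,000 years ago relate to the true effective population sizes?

PSMC dates each genomic segment's common ancestor from its heterozygosity, then infers population size from coalescence rates through time. Could long homozygous runs in the inbred pumas distort this? They coalesce within tens of generations, so they fall into the youngest interval and depress its estimate. Your window lies 10,000–100,000 generations back and is informed by the remaining sequence, which is ample even if half the genome is homozygous.

Your estimates should therefore track ancestral effective size reasonably well, with inbred and outbred animals agreeing wherever they share ancestry. As usual, the curves smooth abrupt changes, reflect ancestral structure too, and scale with your assumed mutation rate and generation time.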